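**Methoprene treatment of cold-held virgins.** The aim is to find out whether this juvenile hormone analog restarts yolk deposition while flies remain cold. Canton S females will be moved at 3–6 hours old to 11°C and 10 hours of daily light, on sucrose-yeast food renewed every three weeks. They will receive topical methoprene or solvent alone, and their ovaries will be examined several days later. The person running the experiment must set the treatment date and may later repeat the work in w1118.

1. **Schedule around week 3.** Untreated Canton S females are then less than 10% yolky, which leaves room to see induction. Waiting longer spoils the baseline, since about half have yolk at weeks 6–9 and roughly 70% at week 12. About half also have it at weeks 1–2.
2. **Map untreated flies of each background first.** Randomize one eclosion cohort to weeks 1, 2, 3, 6, 9 and 12, using at least four vials of about ten females each time. Add week 4 if your readout could fall there, as weeks 4–5 remain uncharted.
3. **Stage coded ovaries.** Any oocyte at stage 8 or above makes a female positive. Write down stages as well, because the count cannot distinguish a first yolky oocyte from full maturity.
4. **Check both extremes.** Newly eclosed females should never have yolk, and those kept a week at 25°C with 12 hours of light always should. Passing this check does not validate marginal stage 8 calls.
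5. **Choose from the curve.** Vials must agree closely enough to show its shape. Target a dip, or any convenient part of a low plateau. Expect neither in w1118, which is already about 40% yolky at week 3 and keeps rising. In that strain you can test for an increase, but you lack a fully arrested starting point.
6. **Dissect a sample on dosing day, and score solvent controls alongside treated flies.** Yolk returns by itself in the cold, so a before-and-after increase alone cannot be credited to methoprene.

Why is the untreated baseline lowest at week 3? One possibility is that the flies resorb their first yolk and the arrest later weakens, though that explanation is unproven. The dip itself is enough to plan on. If there is no room for a pilot, use Canton S, dose a few days before the end of week 3, and dissect both groups at 3 weeks.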